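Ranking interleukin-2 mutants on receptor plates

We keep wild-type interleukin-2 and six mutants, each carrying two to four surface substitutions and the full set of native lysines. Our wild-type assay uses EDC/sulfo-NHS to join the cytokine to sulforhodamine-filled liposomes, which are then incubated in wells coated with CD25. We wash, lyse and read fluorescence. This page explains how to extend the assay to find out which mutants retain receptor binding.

1. Drop EDC/sulfo-NHS for this comparison. Despite unchanged lysines, substitutions can silence a working mutant, probably by altering coupling yield or orientation.
2. Give all seven proteins the same terminal Avi-tag, away from the CD25 interface, so that they attach alike.
3. Biotinylate with BirA, confirm labeling and remove free biotin, which would compete for attachment.
4. Load one batch of neutravidin liposomes with equal molar amounts, staying at or below the titration peak, because excess can reduce signal.
5. Treat negatives from direct coupling as possible artifacts until you have retested them this way.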